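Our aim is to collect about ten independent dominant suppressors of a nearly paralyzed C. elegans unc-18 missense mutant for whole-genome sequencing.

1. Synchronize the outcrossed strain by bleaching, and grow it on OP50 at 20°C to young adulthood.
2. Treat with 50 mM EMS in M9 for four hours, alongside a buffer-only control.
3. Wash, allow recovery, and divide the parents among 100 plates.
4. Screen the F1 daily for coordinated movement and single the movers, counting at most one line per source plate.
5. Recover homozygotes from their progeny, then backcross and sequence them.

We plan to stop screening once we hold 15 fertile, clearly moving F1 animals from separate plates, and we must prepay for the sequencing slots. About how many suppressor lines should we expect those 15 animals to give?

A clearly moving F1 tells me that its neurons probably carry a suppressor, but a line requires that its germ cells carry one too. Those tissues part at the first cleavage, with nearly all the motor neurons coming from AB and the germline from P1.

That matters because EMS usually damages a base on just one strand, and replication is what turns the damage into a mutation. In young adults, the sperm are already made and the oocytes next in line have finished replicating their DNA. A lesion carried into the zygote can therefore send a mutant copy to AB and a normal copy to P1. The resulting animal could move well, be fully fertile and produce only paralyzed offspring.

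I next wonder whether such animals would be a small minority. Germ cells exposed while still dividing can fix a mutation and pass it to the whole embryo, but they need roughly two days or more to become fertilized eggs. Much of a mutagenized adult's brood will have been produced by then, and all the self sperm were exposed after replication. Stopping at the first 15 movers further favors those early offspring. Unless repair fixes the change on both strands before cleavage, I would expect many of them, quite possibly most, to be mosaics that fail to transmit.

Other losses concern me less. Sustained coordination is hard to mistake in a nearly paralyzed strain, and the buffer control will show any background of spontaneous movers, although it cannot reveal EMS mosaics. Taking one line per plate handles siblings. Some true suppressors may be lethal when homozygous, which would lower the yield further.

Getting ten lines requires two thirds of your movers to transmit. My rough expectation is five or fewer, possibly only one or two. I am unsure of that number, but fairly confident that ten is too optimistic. The useful question is then how to get more of the brood from germ cells that were still dividing when they met the EMS. That depends on the age of the parents. By late L4, the cells that will make sperm have largely finished replicating, so moving back one stage would leave part of the risk. Around L2, the future sperm and oocytes all have divisions ahead of them, giving a damaged base several opportunities to become a fixed mutation within the parent. The F1 would then inherit it in every cell.

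I would change the first step and treat synchronized L2 larvae, judging their stage by size and molts because a paralyzed strain may lag behind the usual timetable. One mutation may now appear in several siblings, which costs you nothing in independence when you keep one line per plate. Most movers should then transmit, but confirm that ten have given moving F2 before you pay for the slots.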